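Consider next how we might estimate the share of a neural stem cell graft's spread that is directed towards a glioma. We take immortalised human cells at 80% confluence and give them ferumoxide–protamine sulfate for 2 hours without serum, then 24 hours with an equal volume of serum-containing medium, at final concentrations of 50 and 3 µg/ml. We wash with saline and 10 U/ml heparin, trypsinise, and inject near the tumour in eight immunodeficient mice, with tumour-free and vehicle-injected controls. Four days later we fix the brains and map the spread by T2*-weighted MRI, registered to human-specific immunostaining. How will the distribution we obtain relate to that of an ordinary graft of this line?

I first wonder whether labelling changes how the cells move. Heavy iron loading can impair motility, but 50 µg/ml ferumoxide with 3 µg/ml protamine is a moderate, conventional dose, and the coated particles stay largely in endosomes over this period. The two serum-free hours are followed by a day of recovery, and the brief heparin wash is followed by trypsinisation, which an ordinary graft also undergoes. To change the directed share, the treatment would need to leave a substantial defect lasting days, particularly in sensing the tumour. A modest slowing would mainly shorten the distances, so I think a large distortion is unlikely.

Next I ask whether the map follows the cells. T2* blooming enlarges dense deposits, sparse cells can be missed, and blood or iron in macrophages can also look dark. Those effects could bias a share calculated from dark volume alone. Here, though, heparin removes much of the surface-bound label, vehicle controls show the injection background, and registered histology checks the signal. Four days allows only a few divisions, so dilution should mostly affect the faintest edge of the map.

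That leaves the identity of the stained cells. If the glioma is human, a general human marker will stain it too, and I would need a graft-specific marker within and beside the mass. The tumour's species isn't given, and with a rodent glioma the stain is sufficient as it stands.

I expect the distribution to be a good approximation to that of an ordinary graft of this line at four days, with a similar bias towards the tumour. I would calculate the directed share from histologically confirmed graft cells, relative to the same direction in tumour-free mice, and use MRI for the three-dimensional outline, which will be somewhat coarser than the true spread.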